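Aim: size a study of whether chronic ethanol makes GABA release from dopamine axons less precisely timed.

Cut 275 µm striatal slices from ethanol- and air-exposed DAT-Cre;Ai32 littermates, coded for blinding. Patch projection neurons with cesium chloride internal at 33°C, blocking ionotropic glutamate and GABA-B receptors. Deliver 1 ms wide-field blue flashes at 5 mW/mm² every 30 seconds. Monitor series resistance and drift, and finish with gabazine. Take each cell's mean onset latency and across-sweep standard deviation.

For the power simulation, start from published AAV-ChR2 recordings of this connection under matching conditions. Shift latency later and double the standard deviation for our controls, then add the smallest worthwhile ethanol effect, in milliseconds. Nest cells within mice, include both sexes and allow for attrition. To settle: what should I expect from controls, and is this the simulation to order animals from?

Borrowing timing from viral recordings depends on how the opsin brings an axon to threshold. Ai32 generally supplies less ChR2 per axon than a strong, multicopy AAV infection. That should delay onset, but must it also scatter it? A repeatable delay leaves the standard deviation unchanged. Your 5 mW/mm² wide-field flash can fire many axons late but reliably, and their summed input smooths the variation. Reasoning only makes this possible. It has been found experimentally at this connection that Ai32 gives longer latency with jitter about as low as virus gives, although the evidence is modest and may not extend to near-threshold light.

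Doubling the jitter therefore risks ordering too many mice for a fixed effect in milliseconds. Your controls would not flag the mistake. Air-exposed littermates also carry Ai32 and arrive after the order, while blinding, gabazine and drift monitoring protect the recordings without testing the simulation's inputs.

Keep the later latency, restore the published standard deviation and order from the rerun simulation. Check that assumption against single-sweep onsets in the first few control mice.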